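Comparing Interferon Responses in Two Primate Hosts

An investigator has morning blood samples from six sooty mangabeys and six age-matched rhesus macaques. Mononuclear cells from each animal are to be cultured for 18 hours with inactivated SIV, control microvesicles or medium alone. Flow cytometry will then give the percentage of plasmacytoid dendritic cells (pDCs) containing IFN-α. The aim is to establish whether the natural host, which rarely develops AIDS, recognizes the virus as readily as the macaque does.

The cultures should receive brefeldin A (10 µg/mL) 2 hours into stimulation. Allowing the response longer to develop seems sensible, but protein exported before the inhibitor arrives cannot be stained. Both species transcribe IFN-α abundantly within 2 hours. Mangabey expression then declines, whereas macaque expression persists. Late inhibition therefore selectively undercounts mangabey responders, and a short response is mistaken for failed recognition. Cells should also be isolated and stimulated straight after collection. Holding blood may sharply reduce mangabey responsiveness, a poorly documented effect that can be checked by delaying half of one sample.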